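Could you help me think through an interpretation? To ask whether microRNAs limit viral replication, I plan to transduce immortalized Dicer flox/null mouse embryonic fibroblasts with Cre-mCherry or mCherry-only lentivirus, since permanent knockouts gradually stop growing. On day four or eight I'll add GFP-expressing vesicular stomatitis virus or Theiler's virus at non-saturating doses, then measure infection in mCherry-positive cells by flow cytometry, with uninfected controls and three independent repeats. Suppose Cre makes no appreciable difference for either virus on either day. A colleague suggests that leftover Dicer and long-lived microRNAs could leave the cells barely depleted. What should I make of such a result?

The important detail is that these are dividing fibroblasts followed out to day eight. MicroRNAs bound to Argonaute can last for days, but once their production stops, each division halves the amount per cell, however stable they are.

As a rough estimate, allow two or three days for Cre to appear, excise the single floxed allele and let Dicer run down. With a doubling time of about a day, depletion could still be partial on day four, so your colleague has a point there. By day eight, another five doublings would leave about 3% of the original pool. Even if growth slowed to three doublings, only about 12% would remain, before counting any decay. To be barely depleted, the cells would have to stop dividing almost immediately or mostly escape excision. Their growth fails gradually, and you are gating on Cre-expressing cells, so neither is likely. RT-qPCR for an abundant microRNA in sorted cells would put a number on the loss, but I would expect it to be large.

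I would therefore take the result at face value, resting mainly on day eight. Your non-saturating doses leave room for infection to rise, so if the repeats agree closely, the endogenous microRNAs of these fibroblasts do not appreciably restrict either virus under the conditions tested.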